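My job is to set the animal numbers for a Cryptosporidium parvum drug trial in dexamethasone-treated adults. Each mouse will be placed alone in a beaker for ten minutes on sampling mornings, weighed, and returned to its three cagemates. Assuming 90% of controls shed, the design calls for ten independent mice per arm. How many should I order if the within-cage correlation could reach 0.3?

Separating animals to get individual data makes me pause, because changing how subjects live can change the baseline behind a power calculation. Mice housed alone in this model shed much less, for unknown reasons, and only about 60% shed detectably.

That requires living alone, however. Mine live in fours and part only for collection, which is the very arrangement that the 90% figure describes. I can keep it.

The ordinary cluster correction is enough: 1 + 3 × 0.3 gives 1.9, so ten becomes nineteen, rounded up to five cages per arm. I'll order forty mice, randomize whole cages, and keep the group housing and brief sampling as written.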